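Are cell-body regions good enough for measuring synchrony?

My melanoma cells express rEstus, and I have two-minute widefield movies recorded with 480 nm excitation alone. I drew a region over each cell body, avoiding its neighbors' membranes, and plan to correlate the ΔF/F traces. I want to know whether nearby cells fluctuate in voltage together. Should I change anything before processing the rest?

Your regions are fine. Restricting measurement to the rim matters when you turn F480/F400 into millivolts, because sensor in internal compartments can be bright at 400 nm and make cells seem depolarized. You record only relative changes at 480 nm, so that extra light never enters your calculation.

Trim the first second for photoswitching, subtract background, correct any bleaching trend, and compute (F − F0)/F0, with F0 as each cell's baseline. Then correlate the traces as planned, continuing to keep adjacent membranes out of each region.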